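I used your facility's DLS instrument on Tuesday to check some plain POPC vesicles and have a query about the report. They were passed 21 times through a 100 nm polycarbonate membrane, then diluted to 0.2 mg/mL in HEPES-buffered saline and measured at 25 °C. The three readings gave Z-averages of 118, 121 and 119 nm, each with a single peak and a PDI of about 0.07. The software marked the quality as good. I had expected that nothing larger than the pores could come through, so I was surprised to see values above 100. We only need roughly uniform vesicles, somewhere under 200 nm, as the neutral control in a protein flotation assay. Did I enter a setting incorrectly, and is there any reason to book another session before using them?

Nothing here suggests a wrong setting, and you don't need another session. About 120 nm is a normal result for POPC extruded through a 100 nm membrane. Your three readings agree closely, and a PDI of 0.07 indicates a narrow distribution, so the vesicles comfortably meet your requirements.

There are two reasons the value can exceed the pore size:

- POPC vesicles are fluid at room temperature, so slightly larger ones can deform to squeeze through the pores and round up afterwards.
- The Z-average is weighted by scattered intensity. Larger vesicles scatter much more light, which puts it above the average you would get by counting them.

Keep them at 4 °C, avoid freezing, and ideally use them within about a week. Match the total lipid concentration to that of your test vesicles, and go ahead with the flotation assay.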